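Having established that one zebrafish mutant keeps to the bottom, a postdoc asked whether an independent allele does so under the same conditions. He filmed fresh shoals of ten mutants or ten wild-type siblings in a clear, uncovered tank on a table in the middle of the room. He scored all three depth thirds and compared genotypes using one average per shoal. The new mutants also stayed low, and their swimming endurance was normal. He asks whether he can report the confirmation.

He can go ahead with his ordinary comparison. Depth assays can mislead when a sheltered chamber removes the exposure that sends a mutant to the bottom. The line then looks normal, and well-behaved wild types give no warning. An enclosed null result would therefore need an open-room test before anyone trusted it.

His tank, however, stood uncovered in the middle of the room, and the behaviour he was looking for appeared. There was no enclosure to conceal it, and his question concerns only whether a second allele reproduces it under those conditions.

He should report the mutant mean minus the wild-type mean for bottom occupancy, with a confidence interval based on the number of shoals. Using one average per shoal was correct, because fish swimming together influence each other. The middle and top proportions belong alongside it, as does a description of the tank's position and lighting. Normal endurance argues against weakness as the explanation. Provided the interval supports a meaningful increase, he can state that both alleles cause bottom-dwelling in an exposed tank.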